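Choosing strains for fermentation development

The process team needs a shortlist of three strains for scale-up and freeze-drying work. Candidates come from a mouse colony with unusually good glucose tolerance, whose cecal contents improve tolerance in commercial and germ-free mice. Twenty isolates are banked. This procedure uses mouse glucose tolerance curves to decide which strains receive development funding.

1. Rank strains in source-colony mice after an antibiotic has erased their advantage. Commercial and germ-free mice can respond to complete cecal contents yet lack partners that one strain needs, so screening there could eliminate your best candidate.
2. Choose a drug that depletes candidates, spares some residents on sequencing, and keeps the advantage suppressed after withdrawal through testing. Without one, compare pools and leave-one-out mixtures in commercial mice, and reject nothing on a single-strain negative.
3. End treatment, then gavage one strain per group daily for eight days to help it establish.
4. Anchor the ranking with untreated and antibiotic-only source-colony mice given saline. From areas under the glucose curves, calculate (strain − antibiotic-only) / (untreated − antibiotic-only).
5. Repeat the top scorers beside an unrelated commensal, because evidence for this screen is narrow and the effect could be nonspecific.
6. Test confirmed strains in commercial and germ-free mice before handover. Flag failures there as possibly needing partners or better engraftment, since that affects formulation.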